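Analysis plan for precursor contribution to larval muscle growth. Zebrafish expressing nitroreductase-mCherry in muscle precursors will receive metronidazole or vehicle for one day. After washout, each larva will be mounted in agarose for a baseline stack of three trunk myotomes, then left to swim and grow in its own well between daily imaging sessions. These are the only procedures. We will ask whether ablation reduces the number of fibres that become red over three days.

The primary outcome will be the number of newly red fibres per myotome, read in the usual way as precursor contribution. That reading needs qualification when ablation is followed by wounding, because injured fibres can turn red briefly, probably by taking up mCherry from dying cells. These larvae receive no wound, so no exclusion for uptake is required.

We will hold imaging settings constant and score coded stacks. Fibres red at baseline will be recorded, and those gaining label by day three will be counted. Counts will be averaged across the three myotomes to give one value per larva. We will report the difference between treatments with a 95% confidence interval.

Ablation will be verified by counting intact mononucleate precursors against vehicle, omitting fast-moving phagocytes that contain red debris. An independent reporter will be used to check for precursors that the transgene misses. Fewer newly red fibres after treatment will be interpreted as a reduced contribution of the labelled population to growth.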